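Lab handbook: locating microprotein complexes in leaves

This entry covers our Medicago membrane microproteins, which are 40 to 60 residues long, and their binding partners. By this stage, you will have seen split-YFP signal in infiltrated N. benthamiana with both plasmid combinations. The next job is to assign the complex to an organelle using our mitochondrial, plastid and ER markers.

These microproteins are smaller than either YFP fragment, so either tag may obstruct targeting.

1. Image both combinations against every marker, because both can fluoresce while labeling different organelles.
2. Repeat with the microprotein's opposite terminus tagged, because even the smaller fragment can mask a nearby signal.
3. Begin at OD600 0.1 per strain and titrate, because overexpression can add locations or cause aggregates.
4. Record each configuration separately, and exclude no organelle on the strength of just one, because its absence may be caused by the tag.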